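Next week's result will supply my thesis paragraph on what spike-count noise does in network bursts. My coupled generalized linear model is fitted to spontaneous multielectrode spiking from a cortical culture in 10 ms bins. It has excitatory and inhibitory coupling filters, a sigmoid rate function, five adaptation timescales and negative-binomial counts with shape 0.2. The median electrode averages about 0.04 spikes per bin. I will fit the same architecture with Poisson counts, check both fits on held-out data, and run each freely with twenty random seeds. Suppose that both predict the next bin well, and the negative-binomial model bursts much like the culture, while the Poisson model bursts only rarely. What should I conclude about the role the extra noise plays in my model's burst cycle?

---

It would be natural to say that extra noise ignites bursts, so we should see how much extra there is when ignition happens. With shape 0.2, the variance divided by the mean is one plus five times the mean. At 0.04 spikes per bin that is 1.2, and between bursts, where rates are lower, it is closer still to Poisson. Summing conditionally independent electrodes does not raise that ratio. A few busy electrodes could matter, and rare threshold crossings are sensitive to small changes, but the quiet network receives little extra kick.

Inside a burst things are very different. At a mean of one spike per bin, the variance is six times Poisson, and the chance of an empty bin is 70% rather than 37%. The extra noise thus acts mainly once activity has grown. Occasional large counts could amplify it, but the sigmoid caps their effect, while runs of zeros withdraw excitation. Noise could therefore help end bursts alongside adaptation.

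We are also changing the fitted network. Relative to Poisson, the negative-binomial likelihood discounts each residual by that same variance ratio. The Poisson fit is pulled much harder by erratic burst bins and may acquire different coupling and adaptation, leaving it less excitable. Good held-out prediction does not exclude this, because recorded history tells both models when a burst is underway, whereas free runs must generate their own. Twenty seeds should dispose of simulation luck, but they all share the fitted parameters.

Our paragraph should conclude that the negative-binomial model reproduces bursting better, with its extra variance concentrated within bursts, and that this does not show noise triggers them. We can be confident of that much, while a role in termination remains a hypothesis. To avoid crediting noise for a difference in fitting, we should rerun each model with its parameters frozen and the other count distribution, comparing burst onset rates and durations separately.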